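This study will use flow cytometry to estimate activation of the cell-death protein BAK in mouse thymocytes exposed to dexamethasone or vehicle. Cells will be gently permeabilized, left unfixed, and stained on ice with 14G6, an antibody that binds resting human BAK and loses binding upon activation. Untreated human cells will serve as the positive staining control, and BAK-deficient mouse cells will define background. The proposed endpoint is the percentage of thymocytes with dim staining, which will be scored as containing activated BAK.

Before scoring any dim cell, compare staining of non-activated mouse cells on ice and at 30 °C, with antibody dose and time held equal. In fibroblast membrane fractions, 14G6 binds mouse BAK poorly on ice and efficiently at 30 °C, whereas human BAK binds in the cold. If that carries over to cytometry, resting thymocytes would be counted as activated while the human control stained normally.

Subtract the BAK-deficient background at each temperature. Also hold antibody-free, untreated cells at both temperatures and measure cytochrome c retention, because heat can itself activate BAK, as 43 °C does for the human protein. If warming causes leakage, make the step cooler or shorter. If both stains are equally strong, retain ice. If both are weak, try longer staining and then more antibody.

A collaborator asks, "Can we count on warm staining to sort this out?"

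No. Its benefit is established for membrane blocking assays, and here it is simply the first thing to try. We will adopt it if it clearly brightens resting cells without activating them. If no condition stains them well, we will use cytochrome c loss as the endpoint instead.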